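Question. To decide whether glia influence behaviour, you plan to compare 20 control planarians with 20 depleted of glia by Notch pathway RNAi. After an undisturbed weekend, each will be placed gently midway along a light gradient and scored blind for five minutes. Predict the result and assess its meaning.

Model answer. A broad claim is being tested in one sheltered setting, where factors that matter under stress tend to seem unimportant. An antifungal can likewise appear useless against Cryptococcus in air, yet inhibit it at tissue levels of carbon dioxide.

Here the shelter is rest, which may spare glia their proposed job of clearing transmitters. Knockdowns should reach darkness only slightly late, inviting the premature conclusion that glia contribute little.

Their deficit becomes clear after prolonged overstimulation, when they lag or fail while controls cope. Follow the baseline with 20 minutes of shaking at 50 to 100 rpm under direct light, since a brief jolt may not suffice. Retest immediately and compare how much each group changes.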